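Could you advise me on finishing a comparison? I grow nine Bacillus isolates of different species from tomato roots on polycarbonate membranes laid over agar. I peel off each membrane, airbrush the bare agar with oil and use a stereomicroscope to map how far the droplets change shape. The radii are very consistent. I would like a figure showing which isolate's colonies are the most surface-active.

Your radii capture only surfactant that crossed the membrane and moved outward. Poorly soluble material may leave with the colony, so your best isolate could look weak. I can't predict how much, so check all nine.

Scrape fresh colonies into 500 µL of sterile water each, vortex for 10 seconds and match optical densities. Compare the diameters of 20 µL drops after a minute on Parafilm, using three independent cultures, with water and 1% SDS as controls. Plot diameter against radius, repeat any disagreements, and rank recoverable activity by diameter and reach by radius.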